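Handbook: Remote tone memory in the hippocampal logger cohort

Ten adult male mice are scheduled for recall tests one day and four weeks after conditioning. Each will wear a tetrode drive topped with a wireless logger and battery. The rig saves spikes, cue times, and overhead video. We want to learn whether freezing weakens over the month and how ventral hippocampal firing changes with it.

Freezing scores come from stillness, which also occurs when a mouse rests its logger against the chamber. Hand scoring cannot reliably separate the two.

1. Before committing animals, film habituated, unconditioned mice side-on for full sessions, with and without hardware, because no safe weight is established.

2. Compare propping, locomotion, and immobility. If hardware causes propping or immobility beyond daily variation, lighten it and retest, since scoring requires normal posture.

3. If ambiguity remains common, measure freezing in separate, unequipped mice and align spikes to cues, because bout labels would be unreliable.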